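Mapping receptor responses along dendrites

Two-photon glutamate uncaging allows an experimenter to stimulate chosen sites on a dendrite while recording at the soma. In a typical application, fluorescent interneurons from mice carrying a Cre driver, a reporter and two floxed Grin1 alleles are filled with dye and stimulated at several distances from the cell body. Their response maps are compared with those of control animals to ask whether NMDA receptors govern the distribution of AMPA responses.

Before combining maps, establish which neurons actually lost NMDA function. The reporter shows that Cre acted at the reporter locus, and labeled cells can still have working receptors. If half do, a pooled map shows about half the true change. Sampling more sites per cell does nothing to correct this.

The size of the problem depends on the driver. Among hippocampal neurogliaform cells, Htr3A-Cre can be expected to abolish synaptic NMDA current in only about one labeled cell in four, while one in two keeps an NMDA/AMPA ratio above 1. Waiting from the first postnatal week to the third offers no improvement. Nkx2.1-Cre, acting on the same allele, gives almost complete loss. These estimates have a narrow evidence base, so begin any new preparation with a pilot.

First, finish every map with a functional test. With GABA receptors blocked, measure the peak AMPA response at −70 mV. Add an AMPA antagonist and measure the peak NMDA response at +50 mV, keeping the sites, laser power and pulse duration constant. Divide NMDA by AMPA and verify a subset with AP5. Report absolute currents as well, because increased AMPA responses also reduce the ratio.

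Second, set the cutoff at the bottom of the control range for that age and lineage. Obtain this range by uncaging, which also reaches extrasynaptic receptors, since a cutoff from electrical stimulation may not transfer.

Third, divide the required number of affected cells by the fraction below the cutoff. Ten affected cells require about twenty maps when half qualify.

Fourth, plot each map's summary measure against the ratio and average the two classes separately. Use separate sweeps for classification and outcome, so that they do not share measurement noise.

Finally, map escapers and unlabeled cells of the same type within mutant slices. Normal maps in both, alongside altered maps in affected cells, favor a cell-autonomous role. Changes in all three point toward the network. Separate classes are unnecessary when the pilot shows uniform loss.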